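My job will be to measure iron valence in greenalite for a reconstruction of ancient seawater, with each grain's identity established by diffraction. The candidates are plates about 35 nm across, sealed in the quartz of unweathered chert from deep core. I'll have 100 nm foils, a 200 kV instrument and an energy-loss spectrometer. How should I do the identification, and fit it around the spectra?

Modern oxidation is what everyone will ask about, but sealed grains from unweathered core have been protected from it. That enclosure does mean, though, that I can only see one crystal by looking through another. Two lattices in series give both sets of reflections, plus their sums and differences, and the bulkier one dominates. With quartz making up about two thirds of my path, I could miss a faint superlattice or accept a false spot, and attach a valence to the wrong mineral.

I couldn't have deduced the way out, and I know of no established explanation for it: at 200–300 kV, quartz goes amorphous under the beam while greenalite still diffracts. But persisting spots don't prove that the iron is unchanged, so the order matters.

I'll take the valence spectra first, with a defocused probe. Then, having tried the exposure on a plate I can spare, I'll record a pattern and bathe the whole selected area at imaging intensity until the quartz spots dissolve into a halo near 4 Å. A second pattern at the same tilt should show the mineral spots in place and the double diffraction gone. New spots at 2.97 and 2.53 Å would suggest breakdown to magnetite. Finally I'll tilt edge-on. Because related layer silicates share the 7.2 Å basal spacing, I'll label a spectrum greenalite only when the roughly 23 Å superlattice appears too.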